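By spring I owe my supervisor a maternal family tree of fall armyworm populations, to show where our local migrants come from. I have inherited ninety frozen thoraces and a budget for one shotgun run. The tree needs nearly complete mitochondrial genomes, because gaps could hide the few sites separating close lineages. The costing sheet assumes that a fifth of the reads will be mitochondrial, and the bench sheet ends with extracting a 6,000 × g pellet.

The tree needs coverage that this pellet is unlikely to supply. Nuclear DNA from moth thorax readily survives clearing at 1,000 × g, so the 6,000 × g fraction is no improvement on unspun tissue. I will set it aside and **pellet its supernatant at 13,000 × g** for the libraries. Since the best intermediate force may vary by species, I will first test 2,000 to 8,000 × g, judging final pellets by yield and mitochondrial-to-nuclear qPCR ratio. Pilot reads must support the budget before I commit the remaining specimens.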